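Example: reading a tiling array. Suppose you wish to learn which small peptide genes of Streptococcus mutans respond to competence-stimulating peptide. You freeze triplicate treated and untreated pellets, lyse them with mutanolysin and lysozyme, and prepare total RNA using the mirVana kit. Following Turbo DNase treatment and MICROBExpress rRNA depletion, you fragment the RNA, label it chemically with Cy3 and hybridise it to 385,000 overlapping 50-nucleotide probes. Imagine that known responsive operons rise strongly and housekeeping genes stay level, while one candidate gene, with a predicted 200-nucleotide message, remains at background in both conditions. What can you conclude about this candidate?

My first thought is that the controls are probably longer messages than the candidate, so I need to know whether a short RNA would survive the same handling. Many routine silica-column preparations were designed for long transcripts and recover RNA poorly below roughly 200 nucleotides. To leave a well-expressed gene at background, though, the loss would have to be nearly complete. The mirVana kit was designed to retain RNAs as small as microRNAs, and its total RNA procedure should recover this message comfortably. MICROBExpress removes rRNA by sequence-specific capture, with no intended size selection, so I see no reason for a severe loss there either.

Next I wonder about detection. Expression methods built around eukaryotic mRNA often rely on poly(A) tails, and random priming can under-represent short templates. Direct chemical labelling needs neither. With 385,000 probes on a genome of about 2 Mb, I estimate a probe roughly every 10 nucleotides on each strand, giving around 15 within the message. An AT-rich sequence could dim some of them, but is unlikely to silence them all if the RNA is abundant.

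I also consider decay during enzymatic lysis, since bacterial messages turn over quickly. The strong induced operons and steady housekeeping signals argue against general degradation. This transcript would have to be exceptionally unstable, and nothing given suggests that.

I would conclude that the candidate is not detectably expressed, and shows no evidence of responding to the peptide, under these conditions and at this sampling time. Its length is unlikely to explain the result. That does not show that the gene is spurious or never used, and a change entirely below the array's detection limit remains possible. If this particular gene mattered, I would check it by strand-specific RT-qPCR, expecting little or no transcript.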